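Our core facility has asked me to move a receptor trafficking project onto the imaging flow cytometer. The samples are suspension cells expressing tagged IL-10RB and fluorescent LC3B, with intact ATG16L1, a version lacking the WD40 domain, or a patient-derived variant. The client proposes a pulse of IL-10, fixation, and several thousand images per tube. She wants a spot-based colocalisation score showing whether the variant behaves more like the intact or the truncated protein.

Thousands of images will give me precision, but each is still a single instant. If receptor visits to LC3 compartments are fleeting, as seems likely, cytokine alone will give me a very precise measurement of background.

I need to make those visits last, so every line gets bafilomycin A1 first. I will start at 75 nM for 90 minutes and leave it in when I add 50 ng/ml IL-10 for half an hour. Could it erase a WD40-dependent signal? It does when the V-ATPase drives lipidation, but IL-10RB overlap becomes easier to see, and so does its reliance on that domain.

My masks will count receptor spots and the proportion positive for LC3 in each cell, and I will export both. Extra autophagosomes and modest resolution invite coincidences, so I want a drug-only tube and an offset-channel estimate.

I cannot assume these conditions transfer to this instrument. If a pilot resolves intact from truncated, I will report (variant − truncated)/(intact − truncated). Otherwise, I will leave the variant unclassified.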